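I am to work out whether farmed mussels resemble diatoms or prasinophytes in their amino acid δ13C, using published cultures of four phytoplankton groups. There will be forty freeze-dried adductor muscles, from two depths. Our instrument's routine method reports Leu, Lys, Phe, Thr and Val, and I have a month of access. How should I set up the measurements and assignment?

Undigested algae would be the usual worry, but dissected adductor contains no gut.

What I should think about is letting an instrument's default output choose the inputs to someone else's classifier. A boundary between two classes can depend on one measurement, and disappear with it. Our method leaves out isoleucine, so I might read arbitrary labels as differences among mussels.

In the one library I can go by, diatoms and prasinophytes overlap without Ile, while dropping Lys leaves all four groups separate. That is a property of the cultures, so changing the consumer will not cure it. I will first fit them on six amino acids and on our five, recentring each time, and compare cross-validated confusion for that pair. Then I will adapt the chromatography to measure Ile cleanly, giving up Lys if necessary, and centre mussels and cultures over the same panel. I cannot assume mussels fall near these cultures, so I will check their distances from the clusters before assigning them.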